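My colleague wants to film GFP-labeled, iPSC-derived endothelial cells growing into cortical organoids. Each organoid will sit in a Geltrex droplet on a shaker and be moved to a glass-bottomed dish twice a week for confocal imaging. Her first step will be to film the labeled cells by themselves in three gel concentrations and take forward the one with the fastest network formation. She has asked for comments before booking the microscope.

I would change how the gel is chosen. Her preliminary movies will probably favor the softest gel, but her time courses need droplets that survive repeated transfers. At 60% Geltrex, networks on organoids are generally more branched, but droplets break easily during collection and shaking.

Poor movies at 80% would be no reason to drop it. Brain endothelial cells barely connect in that gel alone, yet form surface networks when embedded with cerebral organoids, perhaps because the degrading gel deposits them on the tissue. Embedding at 80% also gives networks with cortical organoids and with iPSC-derived cells.

She should mix 50,000 cells in 5 µL with 20 µL of cold Geltrex per organoid, embed, and set at 37°C for half an hour. Imaging should concentrate on the surface and outer tissue, where most of the endothelium will be. To explore softer gel, she can take about ten organoids at each of 60% and 80% through the full transfer schedule. I recommend booking the main series at 80%, changing only if 60% stays intact and produces better networks.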